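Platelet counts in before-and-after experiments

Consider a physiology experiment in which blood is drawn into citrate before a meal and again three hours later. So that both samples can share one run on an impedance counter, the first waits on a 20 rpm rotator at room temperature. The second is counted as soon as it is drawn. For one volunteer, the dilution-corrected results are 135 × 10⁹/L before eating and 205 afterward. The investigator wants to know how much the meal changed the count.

Taking these numbers at face value would give a low baseline and a rise of about 50%, when probably neither is real. Only the first tube spent hours rotating, which gathers platelets into clumps that escape the count. Allowing the conventional 10–20% for citrate would still leave a false rise, because rotation roughly doubles the loss expected in a resting tube.

Estimate each fresh count as measured count / (1 − fractional loss), according to that tube's own handling. After three hours of rotation, citrate loses about a third by impedance and about 30% by fluorescence. The baseline was thus near 135 / 0.66, or 205, which is normal and leaves no evidence of a meal effect. Record this as an approximation beside the measurement.

Individual losses vary too much for this correction to resolve small effects. Repeat the experiment using EDTA, whose counts barely shift on a mixer, or count each citrate tube immediately. Magnesium sulfate helps only if kept still, since rotation costs it a quarter to a third. These allowances rest on limited evidence, so check your own equipment by following paired rotated and upright tubes from a fresh baseline.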